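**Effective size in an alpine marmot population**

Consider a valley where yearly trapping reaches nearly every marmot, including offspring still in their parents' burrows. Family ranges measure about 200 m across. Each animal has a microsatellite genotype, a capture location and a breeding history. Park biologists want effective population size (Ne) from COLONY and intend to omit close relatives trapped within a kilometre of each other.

A quick run could substantially understate Ne. Removing more relatives should raise it, yet in nearly complete samples, removal beyond territory scale can do the reverse. Thin first-degree pairs within about 200 m instead. Since the supporting evidence is slight and confined to wolves, also try shorter and longer distances, reporting sample sizes. Choose the distance that follows Ne = (kN − 1)/(k − 1 + V/k) over successive generations. Here N counts territorial adults, while k and V are the mean and variance of offspring establishing territories per completed lifetime.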